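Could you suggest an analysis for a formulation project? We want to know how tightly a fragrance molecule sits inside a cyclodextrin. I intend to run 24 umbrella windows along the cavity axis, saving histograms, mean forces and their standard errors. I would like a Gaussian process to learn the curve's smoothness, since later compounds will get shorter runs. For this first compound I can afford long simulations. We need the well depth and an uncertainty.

Use the first compound to settle how you treat noise. The natural choice is to enter your standard errors as known values. In one-dimensional nonaarginine–bilayer umbrella sampling, with the kernel and scoring below and diagonal noise, doing so collapses the learned length scale and makes the profile about six times less accurate. That is a reason to test it for your complex.

1. Calculate a well-sampled weighted histogram profile from the long runs as your reference.
2. Stack histogram free energies and force-derived gradients in y. Derive their joint covariance K from w² exp[−(x−x′)²/(2ℓ²)].
3. Introduce two unknown noise levels, σf for the histograms and σd for the gradients. Use C = K + blockdiag(σf²I, σd²I) and add 10⁻⁸ to its diagonal.
4. Try wide normal priors on ln ℓ, ln w, ln σf and ln σd, guided by your spacing, energies and forces. The noise priors must reach well beyond your standard errors.
5. Eliminate the arbitrary window zeros through P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹. Here H assigns histogram values to windows and contains zeros for gradients.
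6. Sample ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ] plus the log priors with the No-U-Turn sampler. Use four scattered starts, 500 warmup steps and 1,000 draws. Insist on R̂ under 1.01, effective sample sizes over 200 and no persistent divergences. This should take minutes.
7. Take the mean profile across draws. Its covariance is the mean within-draw covariance plus the covariance between the draws' mean curves.
8. Make a second fit that differs only in fixing the noise at your standard errors. Compare each with the reference, and look for split length-scale modes or values far below your spacing.
9. Withhold some data and confirm that uncertainty increases. Even then, expect the intervals to be somewhat optimistic.

Retain fixed noise only if both fits agree and neither collapses. Plan on inferring it for the later compounds, where parameter sampling will help most because the data are sparse.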